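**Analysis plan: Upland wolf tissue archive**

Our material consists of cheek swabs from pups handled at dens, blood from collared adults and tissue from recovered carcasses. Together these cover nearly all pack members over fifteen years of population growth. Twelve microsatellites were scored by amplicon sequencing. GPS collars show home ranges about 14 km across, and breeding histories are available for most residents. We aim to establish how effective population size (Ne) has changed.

**Rationale.** Den sampling captures undispersed families just as intensive scat collection does, so the distance over which we remove relatives is our critical setting. Simple theory says that wider removal should raise a sibship estimate. With near-complete coverage and few markers, however, extending it to around two territory widths can cut the estimate by roughly two fifths. Support for this is narrow and the mechanism unconfirmed, so we will validate our choice against demography.

**Steps.**

1. We will assign samples to three five-year periods, each about one generation long.
2. We will set a first-degree relatedness threshold, perhaps near 0.45, by simulating known relationships from our allele frequencies.
3. Where a pair exceeds that threshold and lies within 14 km, we will retain one animal. More widely separated relatives will stay in.
4. We will run full-likelihood COLONY under the mating system shown by the breeding histories, keeping sample size of the same order as Ne.
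5. We will rerun at 7, 10 and 25 km, tabulating estimates and sample sizes. Equally sized random draws will help reveal any effect of sample size alone.
6. We will compute demographic Ne = (kN − 1)/(k − 1 + V/k), where N is the number of territorial adults. The terms k and V are the mean and variance, over completed lives, of offspring that established territories.
7. As a cross-check, we will estimate Ne from linkage disequilibrium within genetic groups whose radius is at most twice the local mean dispersal distance, because pooling groups biases it downward. We will sum these values if FST is below about 0.2.

**Decision rule.** We will adopt the distance that best follows demographic Ne in the closing years of each period, which dominate a growing population's sample. Pack counts will substitute where life histories are inadequate. Change over time will be assessed only at one fixed distance.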